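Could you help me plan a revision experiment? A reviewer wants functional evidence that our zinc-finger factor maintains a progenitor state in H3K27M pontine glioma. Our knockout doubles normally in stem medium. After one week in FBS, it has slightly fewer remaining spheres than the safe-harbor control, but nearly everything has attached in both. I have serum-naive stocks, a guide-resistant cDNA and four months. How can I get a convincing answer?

Most people would add replicates at one week. That would only refine a measurement taken while both genotypes are losing their spheres. The larger difference may come after the die-off, when controls can form new ones.

1. Seed control, knockout and cDNA-rescued cells at one million per T25 in DMEM/F-12 plus 10% FBS, leaving out B27 and growth factors. Stagger three independent runs, with stem-medium companions.
2. Carry them through two or three weeks of cell death without passaging. I suggest exchanging half the medium twice a week and returning anything that floats.
3. Photograph weekly and take your main measurement at weeks four to five. Average the floating spheres over ten random fields, then multiply by flask area over field area. Rescue may be only partial.
4. At week ten, collect spheres apart from the monolayer for your factor's protein, OLIG1 and FN1. The control monolayer may have shut the factor down, so mixing them dilutes your signal.

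Start a control flask now, since timing varies and some lines never regrow spheres.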